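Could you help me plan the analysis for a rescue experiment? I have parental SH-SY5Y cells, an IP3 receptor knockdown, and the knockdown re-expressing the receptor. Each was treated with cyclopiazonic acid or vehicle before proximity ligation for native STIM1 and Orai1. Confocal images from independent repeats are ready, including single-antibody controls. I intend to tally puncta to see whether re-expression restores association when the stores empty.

Let your parental controls select the measurement first. Emptying stores can enlarge puncta while the tally stays level, so a successful rescue could look like a failure. With one threshold per experiment and no watershed splitting, obtain each cell's punctum count, integrated intensity and mean area (positive area divided by count). Adopt whichever separates drug from vehicle most dependably across repeats, and only then apply it to the knockdown and rescue. Some labs see counts climb and others do not, with no tested explanation, so verify the behavior in your own hands.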